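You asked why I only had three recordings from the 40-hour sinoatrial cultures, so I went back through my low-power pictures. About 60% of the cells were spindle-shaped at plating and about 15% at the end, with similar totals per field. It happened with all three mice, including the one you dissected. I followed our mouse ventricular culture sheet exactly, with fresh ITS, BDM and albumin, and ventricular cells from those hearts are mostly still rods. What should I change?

I'd replace the BDM with (S)-nitro-blebbistatin first. In BDM, mouse node cells tend to shorten and round up by 40 hours, leaving only a few that look fresh, which would explain your three recordings. Stable totals with fewer spindles suggest that the cells stay attached but lose their shape. Since it happened in all three preps, whoever dissected, and the ventricular cells held up, my best bet is that our ventricular medium doesn't suit node cells.

The switch may not help in every lab, so split the next prep across laminin-coated coverslips, keeping everything else the same:

- Keep one group in the current BDM medium as your control.
- Give the second 20 µM (S)-nitro-blebbistatin without BDM, starting at plating. It should preserve both length and spindle shape.
- If you have enough cells, or we can't get the nitro form, give a group about 6.5 µM ordinary blebbistatin. It should preserve length, though you may lose a few spindles.

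Make single-use aliquots of a 10 mM stock in DMSO, mix it thoroughly into warm medium and match the DMSO across groups. Keep the dishes dark and photograph them with dim or red-filtered light, because blue light inactivates ordinary blebbistatin and makes it toxic.

Your pictures were useful, so follow marked fields at plating, the next morning and 40 hours, counting every cell and measuring lengths too. If the spindle fraction stays nearer 60% with either blebbistatin, confirm it with another mouse and we'll write a separate node sheet. Take some high-power pictures too, because they'll tell us what to try if every group declines:

- Balled-up, granular or blebbed cells suggest injury or calcium overload. Shorten the digestion, triturate less and restore calcium more gradually, and check that the medium is near pH 7.4 in the incubator.
- Smooth, flattened cells are probably alive and remodeling. Remove any plating serum once they attach, and try patching a few, since they may still fire and have funny current.

Before recording, superfuse with warm Tyrode's for 15 to 20 minutes. Contraction can return slowly after either blebbistatin, so don't pass over a healthy spindle just because it is still. In the meantime, record at 24 hours if the experiment allows it.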